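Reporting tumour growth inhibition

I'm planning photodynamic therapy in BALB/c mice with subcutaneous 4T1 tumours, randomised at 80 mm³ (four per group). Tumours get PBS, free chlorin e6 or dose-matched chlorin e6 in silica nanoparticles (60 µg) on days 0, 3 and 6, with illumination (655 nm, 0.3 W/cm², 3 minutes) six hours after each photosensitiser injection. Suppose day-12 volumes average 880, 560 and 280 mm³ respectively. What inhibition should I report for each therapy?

Your tumours start at 80 mm³, so the growth over twelve days is 800 mm³ with PBS, 480 mm³ with free chlorin e6 and 200 mm³ with the nanoparticles. Comparing these increments gives slightly higher inhibition than comparing final volumes, which include tumour that was there before treatment. Both conventions are used, and they differ here by about four to seven percentage points, so the formula needs stating.

One concern is whether light or oxygen runs short. Each session delivers 54 J/cm², an ordinary photodynamic dose, to a tumour initially about 5 mm across. Red light attenuates over a few millimetres, and 0.3 W/cm² can consume oxygen faster than blood replaces it, so deeper cells may be undertreated. That could limit efficacy, but it would be part of the real performance of these regimens and would not invalidate the calculation.

Heating is another possibility, particularly if the PBS tumours are not illuminated. To explain much of the inhibition, the light would need to hold tissue in the mid-40s °C or above during these short exposures. I would roughly expect a rise of only a few degrees without a strong photothermal absorber, and both treated groups receive the same light, so heat is unlikely to account for the result.

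Report tumour growth inhibition at day 12 as 40% for free chlorin e6 plus light and 75% for nanoparticle chlorin e6 plus light, defined as 100 × [1 − (treated final volume − treated starting volume)/(control final volume − control starting volume)]. Use the measured starting means when you have them. If you need the final-volume convention instead, the figures are 36% and 68%. Both therapies slowed growth without producing net regression, since the treated tumours still reached 7 and 3.5 times their starting size.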